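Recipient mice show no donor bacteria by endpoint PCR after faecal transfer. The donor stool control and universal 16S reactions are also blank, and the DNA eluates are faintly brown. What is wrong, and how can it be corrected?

The likeliest problem is PCR inhibition from faecal material carried through the extraction, which fits the brown eluates. With the donor control and universal 16S both blank, you cannot yet say whether the transfer worked.

Run universal 16S on a few eluates neat, at 1:10 and at 1:100. Alongside, run clean bacterial DNA known to amplify, both alone and spiked with neat eluate, plus a water blank.

- If dilution restores the band, or eluate suppresses the clean control, inhibition is confirmed. Use an inhibitor-removal column or magnetic bead cleanup, and add BSA at about 0.4 µg/µL to the PCR. An inhibitor-tolerant polymerase also helps.
- If the clean DNA fails alone, suspect the PCR itself. Replace the master mix and primer dilutions, and check the cycling programme.
- If the spiked reaction works but every sample dilution stays blank, you probably recovered too little DNA. Measure it by fluorescence, since brown contaminants distort absorbance, and check the lysis step and that ethanol was added to the wash buffers.

If cleanup fails, extract again using a stool kit with bead beating and inhibitor removal. Use only 25 to 50 mg, as overloading is a common cause of carryover. Avoid the debris when transferring supernatant, add an extra wash and spin the column dry before eluting.

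Once universal 16S works in every sample, repeat the donor-specific PCR with donor stool as the positive and pre-transfer recipient stool as the negative. Use cleaned DNA for this where possible, because heavy dilution can hide low-level engraftment.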